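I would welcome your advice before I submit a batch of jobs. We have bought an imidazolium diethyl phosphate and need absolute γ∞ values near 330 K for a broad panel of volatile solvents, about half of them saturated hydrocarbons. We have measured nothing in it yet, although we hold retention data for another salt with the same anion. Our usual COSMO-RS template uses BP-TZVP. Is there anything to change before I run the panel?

Yes, make BP-SVP-AM1 your starting point. Although it is the least expensive option, it is likely to be the nearest for hydrocarbons with this anion. Expect it to underpredict them, and your template to underpredict them more. Upgrading to BP-TZVPD-FINE can leave alkanes around ten times too large, especially long ones. FINE is, however, the first choice for any alcohols, ketones and ethers on your panel.

For imidazolium this ordering is only an assumption, and other groups have had mixed outcomes. Use your related salt to test it.

Prepare its ions and solutes separately at each of the three levels, and pair each set with its own parametrization. When cation and anion enter as separate components, make sure γ∞ is divided by two exactly once, since a slip can change the winner. Then take ln(predicted/measured) for every point and group the values by solute family. The mean shows the direction of the bias, and the smallest root mean square identifies the level to carry over.

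Finally, measure a few solutes in the new liquid, since twofold errors may remain.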